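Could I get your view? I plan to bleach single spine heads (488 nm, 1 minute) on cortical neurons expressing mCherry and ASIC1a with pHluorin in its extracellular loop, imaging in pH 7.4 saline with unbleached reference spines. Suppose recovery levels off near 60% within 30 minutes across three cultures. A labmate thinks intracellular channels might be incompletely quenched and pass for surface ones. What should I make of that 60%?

Let's ask where a hidden channel's tag would sit. It faces the organelle lumen, so acidic endosomes dim it strongly, whereas the nearly neutral endoplasmic reticulum does not. Your labmate's mechanism is therefore real, especially in the soma and shafts. But we are measuring spine heads, many of which lack reticulum, while the rest usually hold much less of it than plasma membrane.

How much would we need? If an internal pool supplied 20% of the starting signal and recovered completely, surface recovery would be 50%. If it never recovered, surface recovery would be 75%. Explaining away the recovery requires most of the spine signal to be internal, which is unlikely in typical spines.

Then we consider what else the light does. A minute at 488 nm could injure the spine or bleach channels passing through the adjacent shaft, lowering the plateau. With one head targeted, the dendrite remains a large reservoir, so we expect a modest effect. Our reference spines correct for imaging fade, and mCherry shows whether the bleached spine keeps its shape.

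We can therefore read 60% as the approximate fraction of tagged, predominantly surface ASIC1a that exchanges within 30 minutes, assuming recovery is scaled from the post-bleach level. The remainder is retained on that timescale, and recovery alone doesn't separate lateral diffusion from insertion. To put a number on your labmate's concern, we could measure immediate quenching by a brief, impermeant acid pulse in separate cells, since acid also opens these channels.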